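When you clone a pool of synthetic oligos into a plasmid, design frequencies become less even between the PCR product (the amplicon) and the plated colonies. They shift more than during PCR itself, even when all inserts are the same length. A picking simulation based on amplicon frequencies misses this skew, so it is a best case. A pool forecast to be nearly complete at about seven picks per design can yield only half its designs, even at twenty.

Why this happens is unknown. One untested explanation is that designs insert or grow unequally. A chance bottleneck, in which many colonies are siblings from too few independent transformants, could produce the same skew.

If you need most of your designs, run this check before picking.

1. Scrape many more colonies than you plan to pick, saving other plates from the same transformation.
2. Sequence their plasmids and the amplicon with minimal further PCR.
3. Simulate picking from each at equal read depth, counting undetected designs as missing and allowing for sequence errors and mixed clones.
4. Pick enough for the colony forecast to meet your target. If only the amplicon forecast can reach it, reclone.

The check costs extra sequencing and detects skew without identifying its cause. It is approximate, because reads also reflect colony size and plasmid yield. When recloning, first try combining several fresh ligations and transformations, aiming for far more independent transformants than picks, and repeat the check. If the forecast still falls short, try resynthesizing the depleted designs as a smaller pool. Neither rescue is proven.

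The effect is established for pools of roughly 300-base oligos cloned into E. coli by restriction digestion, ligation and heat shock. The shortfall varies from roughly ten percentage points to nearly half the pool, so no fixed correction applies. Practical experience shows that fairly even libraries are achievable, but do not assume that another cloning method protects you.

Amplicon frequencies remain the right guide when you use the pool without cloning, or to reject a pool that already lacks designs. A simple forecast also usually suffices when any sparse sample of a huge library will do and independent transformants far outnumber picks. When you need most designs back as clones, use the frequencies in the plated transformants to decide how many colonies to pick.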